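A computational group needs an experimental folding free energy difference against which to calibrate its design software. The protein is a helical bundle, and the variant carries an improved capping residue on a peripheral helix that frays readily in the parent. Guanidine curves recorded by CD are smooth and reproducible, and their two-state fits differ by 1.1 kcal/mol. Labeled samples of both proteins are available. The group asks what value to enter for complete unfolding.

Ellipticity at 222 nm adds contributions from all helices. For a core and a separately melting helix, the baseline-corrected signal is approximately a·f_core + b·f_helix, where each f is a folded fraction and a and b are amplitudes. Raising f_helix alone shifts the sum. If the transitions overlap, a two-state fit assigns that shift to global stability.

Amide hydrogen exchange separates the terms. When closing is much faster than chemical exchange (EX2), a protected site has k_observed ≈ K_open·k_intrinsic. Thus PF = k_intrinsic/k_observed ≈ 1/K_open, and

ΔΔG = RT ln(PF_variant/PF_parent).

For the most protected amides, opening approximates complete unfolding. A cap acting mainly on f_helix should leave their ratio near one while protecting some of its neighbors more strongly. Hence 1.1 kcal/mol is probably a ceiling.

Measure both samples under the titration's buffer conditions, checking for association. Use shared times, mostly spanning 0.25 to 3 parent half-lives, with early and late additions, and seek 5% precision. Enter the core value and list local values separately. This explanation is plausible but unproven, so no fixed correction can replace that measurement.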